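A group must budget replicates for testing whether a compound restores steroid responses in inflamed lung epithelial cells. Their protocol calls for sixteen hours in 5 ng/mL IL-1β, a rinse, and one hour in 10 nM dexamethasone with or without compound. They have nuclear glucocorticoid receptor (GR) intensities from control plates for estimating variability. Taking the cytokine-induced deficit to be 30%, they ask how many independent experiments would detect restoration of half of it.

The replicate count depends on the deficit available to rescue, so derive that first.

Every image reflects two incubations. Let p equal 1 if cytokine was present beforehand, and let c equal 1 if it was present with the steroid. Each is otherwise 0. Define Y = 100 × nuclear intensity / steroid-only nuclear intensity. The four possible means are described exactly by

Y(p,c) = 100 + ap + bc + kpc.

Here a is the effect that survives washout, and b is the effect of acute exposure. Subtraction isolates the interaction:

k = [Y(1,1) − Y(1,0)] − [Y(0,1) − Y(0,0)].

A negative k means more than additive inhibition. IL-1β appears to need both prior and ongoing exposure, so reasonable planning values are a ≈ 0, b ≈ 0 and k ≈ −30.

The group's rinse sets c to 0, which removes the only large inhibitory term. Their expected signal is about 100, and the borrowed value of 70 belongs to continuous exposure.

For 80% power at a two-sided 5% level, a paired design needs approximately n = 8(s/d)² experiments, plus a few when n is small. Here s is the standard deviation of paired differences and d is the rescue. With IL-1β added again alongside the steroid, d is about 15 points. After washout, d may be near zero, and no affordable n would suffice.

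The group should therefore keep cytokine in the challenge. Because the planning values come from one line and do not exclude a small lasting effect, they should first estimate the terms in independent pilots of all four arms, with identical medium changes and vehicle and cytokine-only controls. Varying the washout interval would test persistence.

Since Y can reflect receptor abundance as well as transport, they should also record cytoplasmic and total GR. They can verify the deficit by immunoblotting fractions, titrating cytokine and adding 1 µg/mL IL-1 receptor antagonist, then judge functional rescue with several genes, as some escape inhibition.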